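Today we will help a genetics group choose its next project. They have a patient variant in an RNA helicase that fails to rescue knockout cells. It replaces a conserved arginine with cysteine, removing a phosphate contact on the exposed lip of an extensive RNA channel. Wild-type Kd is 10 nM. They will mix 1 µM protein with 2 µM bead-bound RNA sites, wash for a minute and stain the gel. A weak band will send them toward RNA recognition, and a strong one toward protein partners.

Before accepting that decision rule, ask whether the two explanations predict different gels.

Start with the whole interface. One contact at the lip has gone, and many others remain. Our first expectation should be a band close to wild type. Failure in cells tells us that the residue matters, without telling us what for.

Now the calculation I most want you to remember. Call total protein P and total sites R, and let S = P + R + Kd. The fraction of protein bound is [S − sqrt(S² − 4PR)]/(2P). Here that is 99%. Weaken binding tenfold and it is 92%. Weaken it a hundredfold and it is still 59%. Micromolar reagents can conceal a substantial defect in a nanomolar binder.

Treat the wash separately. Without rebinding, a fraction exp(−koff × t) survives, where koff is the dissociation rate and t the wash time. An illustrative rate of 0.003 per second leaves 84%. Twice that leaves 70%, and ten times that leaves 17%. A faint band is possible, then, but you need a reason to expect so large a change. A small interface, a buried or base-specific contact, several lost contacts, misfolding or already marginal binding would be reasons. Moderate salt alone would not.

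Both explanations can therefore give a strong band, and our geneticists could abandon RNA recognition by mistake. They should normalize the bands to input, then titrate protein against trace RNA in a gel shift, or measure on and off rates by biolayer interferometry. They should test partner binding directly too, since an exposed arginine can serve both purposes. Because the variant introduces cysteine, they should include a serine version to check for disulfide artifacts.

The evidence behind this expectation is limited, and laboratories disagree. Make those measurements on your own protein before you commit a project to it.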